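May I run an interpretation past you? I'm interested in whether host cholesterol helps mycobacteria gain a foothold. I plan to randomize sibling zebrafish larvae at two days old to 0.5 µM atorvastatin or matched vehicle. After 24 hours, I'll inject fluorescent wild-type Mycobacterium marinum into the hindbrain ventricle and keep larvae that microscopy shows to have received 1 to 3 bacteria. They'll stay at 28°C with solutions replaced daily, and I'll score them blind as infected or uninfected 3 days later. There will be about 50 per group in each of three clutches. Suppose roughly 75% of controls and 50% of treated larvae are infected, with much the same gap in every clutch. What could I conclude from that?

Let's follow the bacteria first. Every retained larva starts with one to three, which are then cleared, persist or multiply. Treated larvae might look uninfected because bacteria have moved elsewhere or grown poorly. But if we can see single bacteria at entry, searching the whole larva at that sensitivity should find most survivors, and we would have to miss a third of treated infections to create this gap. Direct antibacterial action is also unlikely, since statins generally need concentrations far above 0.5 µM for that.

Now we follow the cholesterol. Atorvastatin restricts production of mevalonate, which feeds both cholesterol and the isoprenoids used to prenylate signalling proteins. Reduced prenylation could change phagocyte behaviour, while yolk cholesterol could cushion the intended depletion. On the other hand, growing larvae need much new membrane, and partial inhibition generally curtails sterol synthesis before prenylation. At this modest dose, in normally developing larvae, cholesterol is the reasonable leading explanation, although infection scores alone cannot separate the branches.

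We can conclude that atorvastatin reduces establishment of detectable infection at three days by about 25 percentage points, or one third in relative terms. That supports the idea that host cholesterol helps mycobacteria gain a foothold. To make the attribution firm, we would measure cholesterol in deyolked larvae at the time of injection and add an atorvastatin-plus-cholesterol group, with a matched carrier control. If cholesterol is responsible, infection should return towards 75%.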